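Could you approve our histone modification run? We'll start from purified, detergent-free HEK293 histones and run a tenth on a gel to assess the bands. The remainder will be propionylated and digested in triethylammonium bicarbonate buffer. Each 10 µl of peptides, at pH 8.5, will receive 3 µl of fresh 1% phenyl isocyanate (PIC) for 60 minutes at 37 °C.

Seeing a gel and that recipe together, I checked where the peptides come from. Conditions worked out in clean solution can fail on material retrieved from a matrix, perhaps because carryover uses up reagent. Peptides extracted from gels are under-labeled by 1% PIC, which can hide rare marks, so they get 5% for 90 minutes.

Your gel, however, only receives a portion for inspection, and nothing comes back out of it. What you label is a clean in-solution digest, exactly the material that the ordinary recipe is meant for, and there's no evidence that it needs anything stronger. Run the plan as written, with 1% for an hour, handling PIC in the fume hood as always, and then acidify and desalt.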